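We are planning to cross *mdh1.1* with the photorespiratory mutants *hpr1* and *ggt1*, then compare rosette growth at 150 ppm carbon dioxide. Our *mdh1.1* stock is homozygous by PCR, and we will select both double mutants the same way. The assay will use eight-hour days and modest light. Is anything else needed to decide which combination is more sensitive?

Yes, check the DNA beside *mdh1.1* in each finished line. Some lines carry an inverted duplication of about 140 kb there and others lack it. Insertion PCR and routine long days won't distinguish them, but the duplication is associated with small, yellowish plants in dim, short days. You could mistake that for carbon dioxide sensitivity. This is the only allele known to behave so, but it is yours.

Score individual parental plants against wild type in your assay conditions, and after 40 short days at 60 µmol photons m⁻² s⁻¹. Looks are an unproven test, so continue regardless. Sequence every compared line with long reads, assemble the locus and check depth on both sides. Then remake the key double mutant with *mdh1.2* and retest it.

Why do the lines end up different? The answer is still unknown. A mixed starting stock and loss of the duplication during crossing are both possible.

Compare sensitivities if the flanks match without extra rearrangement and *mdh1.2* reproduces the phenotype. If not, select or build new lines.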